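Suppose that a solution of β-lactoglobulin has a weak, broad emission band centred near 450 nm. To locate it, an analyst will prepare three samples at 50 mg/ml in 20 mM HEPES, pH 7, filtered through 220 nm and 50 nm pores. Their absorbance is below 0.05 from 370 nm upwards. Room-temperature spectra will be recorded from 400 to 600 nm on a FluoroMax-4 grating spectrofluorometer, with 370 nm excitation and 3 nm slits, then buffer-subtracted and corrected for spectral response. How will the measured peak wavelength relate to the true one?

Let's follow the light, starting with the 370 nm beam entering the cuvette. Some is scattered by the concentrated protein, but it stays at 370 nm, which is 30 nm below the start of our scan and well outside 3 nm slits. Filtration removes the large particles that scatter most. Second-order diffraction would put that light at 740 nm, beyond our range. A little stray light might lift the blue edge, but it would need a slope comparable to the band's own to move the maximum much, which is unlikely out at 450 nm.

Some photons instead undergo Raman scattering. Water's shift of about 3,400 inverse centimetres puts a peak near 423 nm, and buffer subtraction removes most of it. The cancellation is imperfect, because the protein displaces roughly 4% of the water and slightly attenuates the light, and its own C–H stretches add a feature near 415 nm. We might therefore see a small dip or bump around 415 to 425 nm. These are narrow features away from the centre, so we can distinguish them from a broad band.

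Now we follow the emitted photons out. With absorbance below 0.05, we lose at most about 6% over half a centimetre on the way in, which only scales the spectrum. We lose at most a similar fraction on the way out, and only its variation across the band could shift the peak, by perhaps a nanometre or two. The wavelength dependence of the grating and detector is then handled by the response correction.

We should thus measure a peak near 450 nm that matches the true one to within roughly a few nanometres, limited mainly by noise on a broad, flat top. Fitting that top while excluding the Raman region will locate it well.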